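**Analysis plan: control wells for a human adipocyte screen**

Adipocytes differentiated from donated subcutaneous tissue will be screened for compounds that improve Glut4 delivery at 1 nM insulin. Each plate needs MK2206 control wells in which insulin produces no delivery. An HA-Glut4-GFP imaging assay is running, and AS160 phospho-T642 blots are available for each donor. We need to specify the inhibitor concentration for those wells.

**Rationale.** Imaging will set the concentration, because delivery can cease with plenty of T642 phosphorylation still present. Titrating away the band would risk excess drug, so blots will only verify Akt engagement.

**Titration.** Cultures starved for two hours will receive vehicle or MK2206 (0.01–10 µM, half-log spacing) for one hour, followed by 30 minutes with or without insulin. We will quantify background-corrected surface HA/GFP in approximately 50 unpermeabilized cells per condition, in at least three runs.

**Decision.** We will adopt the lowest concentration whose insulin-minus-basal difference is at most 10% of the corresponding vehicle difference.

**Validation.** With both constructs near physiological abundance, drug-resistant Akt2-W80A must recover the uninhibited insulin dose-response at that concentration and be neutral without inhibitor. Failed rescue will disqualify the dose. Beyond 1 µM, failure could reflect either mutant inhibition or off-target action.

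**Uncertainty.** This approach rests on a mouse line, and agreement among laboratories is incomplete. We will therefore compare imaging with blots for each donor before fixing a common dose.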